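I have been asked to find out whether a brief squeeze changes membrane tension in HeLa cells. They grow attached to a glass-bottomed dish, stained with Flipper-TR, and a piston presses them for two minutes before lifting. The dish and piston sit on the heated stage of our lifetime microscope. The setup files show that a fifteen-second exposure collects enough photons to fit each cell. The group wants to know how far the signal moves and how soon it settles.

The piston is on the microscope stage, so I can watch the cells throughout the squeeze. Fifteen-second exposures should resolve a response lasting minutes.

I would worry if the cells had to be collected from a device, carried over and left to settle, because they could recover before the first image. Then I would stain them alive, fix them in paraformaldehyde while still perturbed, and check an identically fixed osmotic control pair. Lifetime differences can survive that treatment. Here there is no such wait, and fixing would cost me the ability to follow each cell.

I will therefore image live as usual. I will record a baseline, lower the piston, and keep acquiring through release until the readings level off, refocusing on the equator as needed. An unpressed dish on the same exposure schedule will reveal any drift caused by illumination.

For each cell and frame, I will fit the membrane decay with two exponentials and plot the lifetime carrying most photons, normally the longer. I will report departures from each cell's own baseline as consistent with altered tension, since lipid composition also affects the probe.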